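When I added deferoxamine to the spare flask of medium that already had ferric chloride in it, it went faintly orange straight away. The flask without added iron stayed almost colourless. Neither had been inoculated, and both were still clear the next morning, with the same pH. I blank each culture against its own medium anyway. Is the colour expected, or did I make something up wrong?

Yes, the colour is expected. Deferoxamine is essentially colourless on its own, but it binds ferric iron to form ferrioxamine, which is yellow to orange and absorbs broadly around 430 nm. The complex forms quickly, and tens of micromolar can give a faint tint in a flask. The medium without added iron stayed almost colourless because it had only traces to bind. Clear flasks and an unchanged pH the next morning give you no reason to suspect precipitation or contamination, so there is no need to remake anything.

Blanking each culture against its own medium is the right approach, provided the blank contains the same iron and deferoxamine. The complex absorbs very little at 600 nm, so it will barely affect growth readings there. It matters more for assays read at about 400 to 500 nm, where you should use a matched blank or wash the cells first.

If you plan to use that spare flask, remember that binding is one to one. It will only serve as an iron-restored control if iron exceeds deferoxamine on a molar basis, or if your organism can take up ferrioxamine, as some can. For later batches, make the deferoxamine stock fresh or freeze it in single-use aliquots, since it deteriorates in solution.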